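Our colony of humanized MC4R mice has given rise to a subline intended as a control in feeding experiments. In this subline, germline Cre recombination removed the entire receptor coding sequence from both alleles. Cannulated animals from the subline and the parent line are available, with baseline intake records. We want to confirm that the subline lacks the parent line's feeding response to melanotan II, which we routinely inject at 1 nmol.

The usual first choice is to compare one strong dose with vehicle, and we will do exactly that.

A strong dose misleads when the question is whether a modified receptor retains normal sensitivity, because excess agonist can bring a weakened receptor to the full response. That question requires a natural agonist near its lowest effective dose, paired with a higher dose. Here the coding sequence is gone, so there is no weakened MC4R for extra agonist to rescue. A high dose is sufficient to detect complete loss.

Both lines will receive intracerebroventricular vehicle or 1 nmol of melanotan II two hours before darkness. Intake over the next five hours will be expressed relative to each animal's baseline, since the lines may ordinarily eat different amounts. The primary test will be the genotype-by-treatment interaction, and we will report each line's response with a confidence interval.

The parent line must respond for the assay to be valid. Any residual suppression in the subline will prompt checks of genotype and of effects independent of MC4R.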